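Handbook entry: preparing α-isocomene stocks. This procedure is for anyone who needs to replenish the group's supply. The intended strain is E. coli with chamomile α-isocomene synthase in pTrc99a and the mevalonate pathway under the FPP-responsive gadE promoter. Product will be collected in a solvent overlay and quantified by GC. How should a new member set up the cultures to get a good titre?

1. Confirm the pathway promoter on the plasmid map. When lacUV5 drives the pathway, pTrc99a costs the Streptomyces epi-isozizaene and pentalenene synthases about two-thirds of the titre that a T7 system gives. Our strain uses gadE, and with that pathway trc beats T7 for α-isocomene.
2. Keep the synthase in pTrc99a. Recloning would take time and lead to a poorer producer, whatever explains the T7 advantage in those other strains.
3. Start from fresh colonies and select for both plasmids, since good production needs the pathway and the synthase together.
4. Grow at 37°C to mid-log phase, add IPTG to induce the synthase, and lower the temperature to 30°C. The gadE promoter responds to FPP and needs no added inducer.
5. Add a decane overlay at induction, because the product is volatile and can otherwise escape.
6. Quantify the overlay against a calibration curve, correcting for overlay and culture volumes so that batches are comparable. Pool the product and use the same trc strain next time.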